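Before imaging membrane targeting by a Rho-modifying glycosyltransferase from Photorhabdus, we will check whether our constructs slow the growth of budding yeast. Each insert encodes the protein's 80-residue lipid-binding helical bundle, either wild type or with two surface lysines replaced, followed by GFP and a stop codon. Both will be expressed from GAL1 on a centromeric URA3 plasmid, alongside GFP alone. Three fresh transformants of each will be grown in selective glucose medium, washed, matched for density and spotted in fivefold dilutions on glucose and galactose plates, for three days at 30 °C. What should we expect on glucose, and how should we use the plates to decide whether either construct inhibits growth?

The comparison depends on the constructs being effectively silent on glucose, being induced on galactose, and starting from equivalent cells. Glucose strongly represses GAL1, and a centromeric plasmid keeps the copy number low, so all three strains should grow alike on glucose.

The opposite outcome would require trace expression to be harmful. A Rho-modifying enzyme could manage this, since a few molecules acting catalytically might inactivate enough Rho1 or Cdc42 to slow growth and select for damaged plasmids before spotting. These inserts, however, encode only the 80-residue lipid-binding bundle and GFP. Without the catalytic domain, inhibition would most plausibly come from occupying lipids or crowding the membrane, which requires far more protein than repressed GAL1 supplies. The glucose plate is therefore a sound control for loading and viability.

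Moving directly from glucose to galactose causes a lag, but washing removes carried-over sugar, the GFP control shares the lag, and three days allows ample induction. The same control accounts for the general burden of expression and for slower growth on galactose. An occasional respiratory-deficient clone could grow poorly on galactose, but would stand out against the other two transformants.

Each construct should be compared with GFP alone on the same galactose plate, after confirming that the glucose spots match. Consistently smaller colonies, or growth ending at an earlier dilution in all three transformants, indicates inhibition, with each lost step representing roughly a fivefold fall in plating efficiency. Matching growth means no detectable inhibition under these conditions. If only the wild type inhibits, the lysines are implicated, and the planned imaging will show whether the mutant differs in localization or simply in abundance.

There is little risk of leaky toxicity undermining this assay, so it can go ahead as designed, with equal growth expected on glucose and inhibition judged against GFP alone on galactose.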